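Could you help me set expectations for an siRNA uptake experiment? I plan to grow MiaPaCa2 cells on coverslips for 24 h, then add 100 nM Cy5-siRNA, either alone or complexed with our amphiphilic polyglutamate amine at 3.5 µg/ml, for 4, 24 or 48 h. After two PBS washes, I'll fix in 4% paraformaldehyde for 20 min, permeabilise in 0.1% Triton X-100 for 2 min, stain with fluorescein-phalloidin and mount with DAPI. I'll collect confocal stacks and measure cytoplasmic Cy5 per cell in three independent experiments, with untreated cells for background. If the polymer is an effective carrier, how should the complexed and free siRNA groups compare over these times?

Paraformaldehyde followed by Triton was developed for proteins, and it relies on the target having amines that can be crosslinked before the membranes are opened. A short RNA duplex fixes poorly, so some siRNA could wash out. To erase your difference, though, most of the delivered material would have to leave. Your carrier is rich in amines, and complexes in protein-filled endosomes should largely survive two minutes of mild detergent. You may underestimate released cytosolic siRNA. Washout is also unlikely to create a false advantage, because naked siRNA, being large, anionic and vulnerable to nucleases, accumulates poorly even in macropinocytic cells such as MiaPaCa2.

PBS washing likewise assumes that anything outside the cell rinses away, whereas cationic complexes stick to membranes and glass. That could inflate the signal, especially at 4 h. However, your confocal stacks and phalloidin outline let you separate a surface rim from internal puncta, so it should not dominate if you measure inside the actin cortex.

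If the polymer is effective, expect the complexed group to show clearly more cytoplasmic Cy5 at all three times, with free siRNA at or only slightly above untreated background. Puncta should be visible by 4 h and be brighter, more numerous and more perinuclear by 24 h. With the complexes left in the medium, the signal should stay high or rise further at 48 h, although a plateau or modest fall from cell division and degradation would not mean failure. Your plan is suitable for showing this. The result would demonstrate carrier-dependent uptake, while showing that intact siRNA escapes endosomes and works would take a knockdown assay.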